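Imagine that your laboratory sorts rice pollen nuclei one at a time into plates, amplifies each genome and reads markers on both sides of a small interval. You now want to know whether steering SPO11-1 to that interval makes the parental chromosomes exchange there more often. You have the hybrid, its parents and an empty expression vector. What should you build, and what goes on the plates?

Build dCas9-SPO11-1 from the gene with its introns, and show that it rescues a spo11-1 null. The shorter cDNA version can leave mutants sterile under the same promoter, so expect no stimulation from it.

On the plates, include mixed parental pollen beside the test and control hybrids. Its apparent recombinants are errors, which can be as numerous as true crossovers. Subtract that rate from both hybrid rates before dividing, or your ratio shrinks toward one. Findings differ among laboratories, so confirm any increase in your own progeny.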